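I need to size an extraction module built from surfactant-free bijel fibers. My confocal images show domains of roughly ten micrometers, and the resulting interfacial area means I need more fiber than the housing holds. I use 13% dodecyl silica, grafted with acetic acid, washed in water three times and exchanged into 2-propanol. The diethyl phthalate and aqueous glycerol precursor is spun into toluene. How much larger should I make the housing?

Most people would divide the required area by the present area per volume, but that builds avoidable coarseness into the design. Your washes leave the silica near pH 3 and weakly charged, even after solvent exchange. Take the next batch to pH 8 with 0.1 M NaOH while it is still in water. Despite the expected adsorption penalty and nearly unchanged wetting, domains should become about tenfold smaller, giving roughly tenfold more area per volume. Image the new fibers throughout, then measure extraction and pressure drop before sizing anything, since performance need not follow area.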